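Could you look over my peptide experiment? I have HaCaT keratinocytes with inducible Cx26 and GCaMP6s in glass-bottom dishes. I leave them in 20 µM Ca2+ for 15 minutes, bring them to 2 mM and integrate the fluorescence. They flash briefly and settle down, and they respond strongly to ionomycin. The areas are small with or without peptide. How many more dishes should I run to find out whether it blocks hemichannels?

Revisit your preincubation before adding dishes. The flash is probably influx before the added Ca2+ shuts the channels. A much broader wave should follow, peaking at 2–3 minutes and contributing most of the area. Your 20 µM solution favors opening but can abolish that wave, perhaps by disabling intracellular amplification.

Induce fresh confluent dishes for about 24 hours and equilibrate them in 60 µM Ca2+ for 15 minutes at room temperature. Run 20, 40 and 100 µM alongside, each with and without 100 µM flufenamic acid, because the cutoff rests on little evidence. Pick the condition with both phases and the clearest blocker effect.

Image once per second, taking 20 seconds of baseline and ten minutes at 2 mM. End with about 0.4 µM ionomycin, which should clearly exceed both peaks. Subtract baseline, average across cells, divide by the peak ionomycin rise and integrate from calcium addition until just before ionomycin.

Then retest the peptide, including uninduced controls and using each dish once. Its effect on area may not be proportional to channel block.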